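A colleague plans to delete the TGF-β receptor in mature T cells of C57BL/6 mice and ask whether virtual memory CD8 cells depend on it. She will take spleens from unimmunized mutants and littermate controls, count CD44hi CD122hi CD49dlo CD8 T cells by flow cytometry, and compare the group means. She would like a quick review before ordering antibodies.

Comparing one gate between genotypes is the natural first move, but here a flat result could conceal two real effects. That gate holds both Ly49− cells and a Helios-enriched Ly49+ population, and deleting this receptor pushes them in opposite directions. Their sum could suggest that the receptor hardly matters, or suggest that all the cells follow whichever fraction changes more.

She should add anti-Ly49C/F/I/H, clone 14B11, to her order and give it a separate channel. Within her existing gate, she can then measure the Ly49+ share, f, for every mouse. Multiplying gate frequency by (1 − f) gives the Ly49− frequency, and multiplying by f gives the Ly49+ frequency. Both should also be converted to cells per spleen.

Labs do not all get the same results, so she should begin with a few mutants and littermates and work out the genotype effect twice, once including the Ly49+ cells and once excluding them. If the two versions agree, her original count will serve. If they differ materially, she should divide the gate in both genotypes and present each fraction beside the total.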